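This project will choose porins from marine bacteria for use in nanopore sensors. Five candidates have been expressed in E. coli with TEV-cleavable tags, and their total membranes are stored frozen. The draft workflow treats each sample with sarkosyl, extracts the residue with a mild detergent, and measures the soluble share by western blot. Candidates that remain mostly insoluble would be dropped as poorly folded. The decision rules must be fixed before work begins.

No candidate will be rejected until untreated total membranes have also been extracted. Sarkosyl can itself render a recombinant porin insoluble, regardless of success in its native host. Because the generality of this is uncertain, each candidate will be tested with and without pretreatment, using 1% SB3-14 and 5% Elugent separately.

From equivalent loadings, recovery will be calculated as extract signal divided by the sum of extract, pellet and any wash signals. Candidates will be ranked by their best route that permits cleavage, as SB3-14 may inactivate TEV. Folding will be assessed after purification.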